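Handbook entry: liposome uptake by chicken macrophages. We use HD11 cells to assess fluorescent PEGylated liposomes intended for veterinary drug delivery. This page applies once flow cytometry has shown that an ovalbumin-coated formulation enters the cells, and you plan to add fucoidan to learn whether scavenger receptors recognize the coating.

1. Test uncoated and coated liposomes without serum, each with vehicle and saturating fucoidan. Fucoidan can increase bare polymersome uptake in RAW 264.7 cells, and such an increase can disguise inhibition. Whether HD11 cells respond likewise needs measuring.
2. Divide treated by vehicle median fluorescence in each replicate, after background subtraction, to put both formulations on one scale.
3. Compare these ratios through the coating-by-treatment interaction on log fluorescence, because the uncoated response is your reference. Unchanged coated uptake may still reflect blockade if uncoated uptake goes up.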